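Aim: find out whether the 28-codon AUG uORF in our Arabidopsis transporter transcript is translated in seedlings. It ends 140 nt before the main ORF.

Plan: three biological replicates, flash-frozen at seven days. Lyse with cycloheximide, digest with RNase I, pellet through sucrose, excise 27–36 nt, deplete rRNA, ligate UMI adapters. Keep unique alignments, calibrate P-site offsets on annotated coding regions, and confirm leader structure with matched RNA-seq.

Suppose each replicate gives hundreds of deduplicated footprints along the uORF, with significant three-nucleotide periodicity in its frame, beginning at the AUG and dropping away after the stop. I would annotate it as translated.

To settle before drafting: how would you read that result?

For this annotation to be wrong, something other than ribosomes translating the uORF would have to produce the same pattern in all three replicates, so let's see what could.

An RNA-binding protein or a folded stretch of leader could protect fragments of the right size, and a sucrose pellet does not isolate only elongating ribosomes. Scanning small subunits might contribute too. However, we would expect isolated piles or unphased coverage from these sources. They would struggle to produce three-nucleotide steps along the uORF, bounded by its start and stop. Nuclease and ligation preferences have the same difficulty, and the UMIs deal with amplification of a few molecules.

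Cycloheximide is a more serious candidate, because treating living cells lets initiation continue while elongation is blocked, inflating footprints near start codons and in leaders. Here we freeze first, and the drug only arrives at lysis. Even some residual initiation in the extract would mainly give a peak at the AUG, leaving the phased footprints through the body unexplained.

Could we be watching translation of something else? The main ORF begins 140 nucleotides downstream, several footprint lengths away, so its initiating ribosomes cannot spill into our window. An alternative transcript might join this sequence to a longer coding region, but matched RNA-seq checks the leader, and the drop after the stop supports termination there. Unique alignments make a paralogue unlikely. The size selection may lose some shorter footprints, whose share differs between labs, but it includes the usual ones of roughly 28 nucleotides, and the offsets are calibrated independently of the uORF.

I would read this result as strong evidence that the uORF is translated in seven-day seedlings, and annotate it as planned. The risk of a false call seems low. Whether the peptide accumulates or the uORF regulates the transporter remains a separate question that this annotation does not depend on.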